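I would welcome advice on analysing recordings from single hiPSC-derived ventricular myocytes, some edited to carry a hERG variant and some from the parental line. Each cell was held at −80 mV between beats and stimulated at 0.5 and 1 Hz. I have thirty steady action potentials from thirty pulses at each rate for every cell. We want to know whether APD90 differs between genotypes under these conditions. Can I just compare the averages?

Yes, compare the paced averages. Stimulation can conceal a duration difference in cells that fire by themselves, probably by cutting short a diastolic drift that would leave the genotypes at different starting voltages. Your cells were all held at −80 mV, so there was no drift to interrupt. Every cell also followed both rates, so none dropped out for having a long action potential.

Calculate one mean APD90 per cell at each rate. Estimate the genotype difference with a confidence interval, accounting for differentiation batch, and state the holding voltage alongside your result.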